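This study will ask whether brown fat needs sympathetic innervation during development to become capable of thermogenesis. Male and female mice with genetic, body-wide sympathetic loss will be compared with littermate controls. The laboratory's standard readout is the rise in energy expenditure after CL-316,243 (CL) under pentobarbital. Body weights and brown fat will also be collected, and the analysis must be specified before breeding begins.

A CL response arises when drug, oxygen and fuel reach adipocytes that are able to use them. After a body-wide manipulation, a small response therefore cannot locate a defect. In mice with this kind of sympathetic loss, the response under pentobarbital can be markedly blunted while brown fat respiration and UCP1 are normal. Much of that deficit depends on anesthesia, through an unresolved mechanism. The primary outcome will therefore come from awake animals.

Both genotypes will be reared at 30 °C from birth, because sympathetic loss does impair brown fat recruitment at room temperature. For testing, mice will acclimate for 90 minutes in individual metabolic cages at 33 °C. Each will receive saline followed by 1 mg/kg CL, on an identical schedule.

The outcome will be mean CL-induced energy expenditure across minutes 40–180, with the saline injection as time zero. It will be analyzed by ANCOVA with genotype, sex and body weight. Genotypes will be contrasted within each sex, since awake testing can close most of the gap yet leave some in males. Full traces will be inspected for movement and handling noise, and for a delayed rise that an early window would exaggerate.

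Brown fat will then be digested in type 1 collagenase at 2 mg/mL. Oxygen consumption will be recorded at baseline and after CL (1.25 µM), oligomycin (1 µM) and FCCP (10 µM), in that order. Genotypes will run in parallel, with chambers exchanged on repetition. Depot mass and thermogenic proteins will accompany these data, because basal-normalized rates do not describe whole-depot capacity.

Should any conclusion rest on anesthetized data, both genotypes will be tested in both states, in balanced order with a washout, matching dose, handling, temperature and early and late windows.

We will report an intrinsic brown adipocyte defect only if the isolated cells also respond poorly.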